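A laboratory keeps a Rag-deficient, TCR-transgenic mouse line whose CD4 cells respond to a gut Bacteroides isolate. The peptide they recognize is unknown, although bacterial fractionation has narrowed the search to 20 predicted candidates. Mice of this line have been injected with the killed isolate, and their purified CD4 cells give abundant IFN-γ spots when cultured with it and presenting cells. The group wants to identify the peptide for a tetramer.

Most people would simply recall these cells with each peptide, and counting the responders shows that this is right.

Let N be the CD4 cells plated, f the fraction that secrete in response to the bacterium, and s the share of those recognizing one epitope. With background b, the expected count is approximately N × f × s + b.

In an ordinary mouse, many epitopes can share the response. Supposing f is 0.001 and s is 0.01, then 500,000 cells yield just five extra spots. That is when it pays to immunize with peptides and test processing by bacterial recall.

These mice, however, are TCR-transgenic and lack Rag, so they express one receptor and s is effectively 1. The correct peptide should recruit the whole population already seen responding to bacteria. Prior expansion with peptide is unnecessary.

Plate the cells with irradiated splenocytes at a density that gave countable bacterial spots. Test each candidate alongside medium, irrelevant peptide and killed isolate, then confirm hits by dilution. If bacteria stimulate but no peptide does, look beyond these 20 candidates.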